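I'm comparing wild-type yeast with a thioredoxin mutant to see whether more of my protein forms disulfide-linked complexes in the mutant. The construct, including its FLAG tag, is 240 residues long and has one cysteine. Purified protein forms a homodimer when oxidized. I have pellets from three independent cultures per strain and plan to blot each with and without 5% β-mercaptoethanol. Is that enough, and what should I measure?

Yes, that design is enough. Intermediate reductant doses become useful when a protein has so many cysteines that every sample runs as oligomer, concealing how many bonds hold each subunit. With one cysteine, your protein can form only one intermolecular disulfide at a time, so there are no additional bonds to uncover.

Lyse the pellets without reductant and include N-ethylmaleimide to prevent disulfides from forming during extraction. Divide each lysate between your two SDS buffers, matching protein concentration and heating. Run the strains next to each other, include an untagged control, and leave a spacer between reduced and non-reduced groups because β-mercaptoethanol diffuses.

Using an unsaturated exposure, subtract background and calculate dimer/(monomer + dimer) for each non-reduced lane. If other specific bands appear, they may be disulfides with partner proteins, so report them separately and add them to the denominator. Confirm that the complexes collapse in the reduced lanes, then use those lanes with a loading control to compare expression. Finally, report the difference between strains and its uncertainty, counting each culture as one replicate.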